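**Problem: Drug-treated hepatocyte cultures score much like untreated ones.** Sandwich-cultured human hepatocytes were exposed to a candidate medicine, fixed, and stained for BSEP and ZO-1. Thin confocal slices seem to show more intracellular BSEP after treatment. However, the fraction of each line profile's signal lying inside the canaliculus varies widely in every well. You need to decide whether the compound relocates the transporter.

Most people first try drawing more lines or switching to central brightness over cytoplasm. Both keep the center in the score.

**Likely cause.** A thin slice catches microvilli in some canaliculi and bare lumen in others, so central BSEP can vary even when none has moved.

**Remedy.** Take the membrane reading at the junctions.

1. Using ZO-1 only, choose perpendicular profiles with flat tails, two peaks within 15% in height, and a valley under 20% of the smaller peak.
2. Add up BSEP in a 0.5 µm window centered on each peak to get M.
3. Add up the next 0.5 µm outward on both sides for N, and a deeper 1 µm on both sides for F.
4. Ignore the center and compute **M/(N + F)**. A decrease across independent cultures indicates internalization.

**Verification.** The approach comes from rat liver tissue, and the proposed cause is unconfirmed. Fit the allowed peak spacing to your cultures, then make sure that untreated preparations agree and a known retrieval stimulus lowers the value.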